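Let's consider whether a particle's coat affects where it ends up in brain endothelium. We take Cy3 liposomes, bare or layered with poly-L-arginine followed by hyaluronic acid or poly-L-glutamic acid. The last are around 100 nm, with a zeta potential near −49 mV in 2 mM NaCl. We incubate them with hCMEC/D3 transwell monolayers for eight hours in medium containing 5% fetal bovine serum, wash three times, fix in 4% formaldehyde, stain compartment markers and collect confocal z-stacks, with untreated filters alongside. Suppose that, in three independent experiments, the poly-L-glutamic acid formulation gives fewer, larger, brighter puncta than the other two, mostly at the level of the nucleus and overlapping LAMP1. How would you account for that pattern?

Let's start with what makes a punctum large and bright. A single 100 nm liposome is below the confocal resolution limit, so we are looking at many particles gathered in one place. Either the cell collected them, or they clumped before reaching it.

We should take clumping seriously, because a zeta potential measured in 2 mM NaCl doesn't guarantee stability in medium, where salt screens the charge and proteins adsorb. Aggregates could settle over eight hours and survive three washes. To explain our result, though, they would have to account for most of the bright puncta, and we would expect them on the apical surface, with no particular relation to LAMP1. Ours lie mostly at nuclear level and overlap that marker. These cells are thin, so depth alone is imperfect evidence, but depth and LAMP1 overlap together make surface deposits unlikely. Small clusters could still form and be internalised, although a hydrated, strongly anionic coat in serum gives us little reason to expect that to dominate.

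We might also ask whether we are following Cy3 that has left its liposome. Some lipid label could redistribute in eight hours, but all three formulations carry the same dye, so this is a poor explanation for a pattern specific to one coat. It simply means that the fluorescence doesn't tell us whether the liposomes remain intact.

So we would read this as coat-dependent trafficking, with poly-L-glutamic acid particles taken up and concentrated in perinuclear late endosomes and lysosomes. As cargo from many small endosomes converges on these compartments, we get fewer, larger, brighter spots. The hyaluronic acid particles share the poly-L-arginine underlayer, which points to the outer coat as the cause, plausibly through different surface binding or sorting. The pattern shows where the label accumulates at eight hours, while total uptake and transport across the monolayer are separate measurements.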